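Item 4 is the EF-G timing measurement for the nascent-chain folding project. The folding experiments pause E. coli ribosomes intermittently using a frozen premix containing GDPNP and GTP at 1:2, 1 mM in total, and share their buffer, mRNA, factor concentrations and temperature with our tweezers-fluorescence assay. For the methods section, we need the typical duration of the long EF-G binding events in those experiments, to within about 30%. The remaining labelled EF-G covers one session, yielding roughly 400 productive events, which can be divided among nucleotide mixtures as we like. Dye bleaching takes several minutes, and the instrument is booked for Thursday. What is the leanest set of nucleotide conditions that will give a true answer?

The quantity required is a dwell time under the folding experiments' own conditions, so the case for any additional mixture has to be made against a budget of 400 events. For roughly exponential dwells, the relative standard error of the mean is one over the square root of the count. About 45 long events give 30% at 95% confidence.

If EF-G used the two nucleotides equally, a third of events would be long, giving about 130. That is optimistic, since GDPNP generally competes less well than GTP. A fivefold disadvantage would leave about 35 long events and a standard error near 17%. This is borderline but usable, and leaves nothing to spend on a titration.

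Pure GDPNP is tempting because nearly every event would be long. However, it measures the right thing only if the duration is independent of the GTP present. If nucleotide exchange on bound EF-G can end a pause, or successive analogue cycles leave the ribosome in a different state, it would give a precise value for the wrong condition. Neither effect is established here, but using the actual mixture makes both irrelevant. The same argument favours the frozen premix over a fresh imitation, because any GDP or analogue breakdown products belong to the condition being reported.

A GTP-only control would define the short events, but ordinary EF-G binding should last a fraction of a second, and pauses useful for folding should be well separated from it in the same record. Bleaching over several minutes shortens a ten-second dwell by only about 5%, and matters at this tolerance only as dwells approach a minute. Nucleotide depletion at 1 mM is negligible.

Run one condition on Thursday: the folding experiments' own frozen 1:2 GDPNP:GTP premix at 1 mM total, with all 400 events devoted to it. Report the mean duration of the long population with its confidence interval. I am confident this measures the right quantity, and moderately confident that enough long events will occur to reach 30%.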